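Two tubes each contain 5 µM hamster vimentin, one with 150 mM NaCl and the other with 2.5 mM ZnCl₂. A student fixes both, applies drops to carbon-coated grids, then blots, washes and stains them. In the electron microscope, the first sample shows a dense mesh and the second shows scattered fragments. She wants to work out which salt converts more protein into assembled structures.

Material seen is proportional to material assembled × fraction adsorbed × fraction surviving washing. Comparing grids assumes that both fractions match between salts. Zinc forms huge bundles for which either fraction may be tiny, although neither has been measured. Sparse grids therefore cannot establish sparse assembly.

Eliminating transfer and washing removes both unknowns. Mix equal 5 µL drops of 10 µM vimentin and 5 mM ZnCl₂ on a slide, cover, wait 15 minutes, and image wet by differential interference contrast. NaCl filaments, being optically unresolved, still require electron microscopy, so compare amounts by pelleting both reactions.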